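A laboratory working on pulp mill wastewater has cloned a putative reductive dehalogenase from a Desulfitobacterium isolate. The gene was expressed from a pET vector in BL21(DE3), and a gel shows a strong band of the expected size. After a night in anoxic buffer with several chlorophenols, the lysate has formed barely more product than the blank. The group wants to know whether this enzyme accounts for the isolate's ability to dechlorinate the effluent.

A quick verdict of "inactive on chlorophenols" could blame the enzyme for its host's failure. Catalysis requires cobalamin and two [4Fe-4S] clusters, and a gel band reveals neither.

Reclone the gene behind trc and express it in DH5α, which can yield substantially more activity than BL21(DE3) even with native B12 uptake. Add btuCEDFB on high-copy pRSFDuet for roughly another doubling. This nominally T7-driven plasmid can help without T7 polymerase, possibly through background transcription.

Grow the cells aerobically in rich medium, supplying 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Exclude oxygen thereafter, and assay with titanium(III) citrate and methyl viologen.

Evidence for this host preference is narrow, so first express a known dehalogenase from identical plasmids in both strains and compare product per amount of cells. Then retest the chlorophenols. If they remain untouched, check the purified candidate for one cobalt and eight irons per molecule before trusting the negative.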